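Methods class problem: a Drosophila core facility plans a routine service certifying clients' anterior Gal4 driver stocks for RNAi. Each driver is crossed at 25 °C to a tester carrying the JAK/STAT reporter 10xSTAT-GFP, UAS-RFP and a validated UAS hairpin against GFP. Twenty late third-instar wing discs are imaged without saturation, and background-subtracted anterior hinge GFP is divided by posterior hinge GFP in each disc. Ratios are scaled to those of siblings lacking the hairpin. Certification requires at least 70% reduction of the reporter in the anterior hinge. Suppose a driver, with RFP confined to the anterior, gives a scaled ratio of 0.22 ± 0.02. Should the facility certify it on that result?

We start with what the number says. A scaled ratio of 0.22 is a 78% reduction, and the pass mark corresponds to 0.30. Even if we read the ±0.02 as a standard error, we are four errors clear, so sampling noise is unlikely to have produced the pass.

Next we ask whether something other than knockdown could lower the ratio. STAT activity is uneven around the hinge, but siblings share that pattern, and scaling removes it. Gal4 or RFP might disturb signalling in the anterior, but the siblings express those too. A hairpin against a pathway component could alter growth or ligand production and so affect both compartments. Ours is validated and targets GFP, which only reports on the pathway, so we have no comparable route for feedback.

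That matters because the posterior is our denominator. For a true reduction of only 70% to read as 0.22, posterior GFP would have to rise by about 36% specifically in hairpin animals, and nothing in this cross gives us reason to expect that. The more credible problem runs the other way. RFP shows recent driver activity, so earlier or weak posterior expression could leave some silencing where we see no red. But that would lower the denominator, raise the ratio and make us underestimate the anterior knockdown. Likewise, lingering GFP protein, residual autofluorescence or RFP bleeding into the green channel would tend to make the anterior look less silenced. Saturation is excluded, and taking the ratio within each disc largely cancels differences in mounting and illumination.

Finally, we check that the claim matches the measurement. Other genes may respond less well to their own hairpins, but the certificate asks only for reduction of this reporter in the anterior hinge, which is what we measured. We have little risk of a false pass here, and the facility should certify the driver.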